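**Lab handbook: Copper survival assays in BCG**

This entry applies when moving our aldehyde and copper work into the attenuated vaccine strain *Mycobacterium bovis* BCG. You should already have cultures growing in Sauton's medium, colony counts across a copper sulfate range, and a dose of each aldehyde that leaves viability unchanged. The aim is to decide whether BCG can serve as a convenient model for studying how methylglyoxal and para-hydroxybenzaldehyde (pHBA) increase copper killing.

1. **Split one washed, declumped suspension between two schedules.** Give each aldehyde either 24 hours before copper or together with it. One shared schedule could wrongly disqualify BCG: in *M. tuberculosis*, methylglyoxal sensitizes with copper but protects beforehand, whereas pHBA sensitizes beforehand but appears protective with copper.
2. **Keep both schedules for both compounds.** That pattern comes from one virulent strain background, and its protective effects are unquantified, so BCG may differ.
3. **Bracket your partially lethal copper dose.** It shifts between experiments.
4. **Match untreated and single-agent controls to each schedule.** Otherwise, time in minimal medium confounds the comparison.
5. **Plate undiluted through about 10⁻⁶, initially after 10 days at 37°C.** Survival may rise or fall, and empty plates give only bounds.
6. **Calculate I = log10(combination / aldehyde only) − log10(copper only / untreated).** This removes each agent's separate effect. Values below zero show sensitization, and values above zero show protection.
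7. **Repeat independently and record the timing beside every value.** Failure on one schedule does not rule out sensitization on the other.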